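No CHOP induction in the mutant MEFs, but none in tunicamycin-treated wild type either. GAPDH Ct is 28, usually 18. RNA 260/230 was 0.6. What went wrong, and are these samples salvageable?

This looks like a failure of the RNA prep or reverse transcription, so the run tells you nothing about CHOP yet. Ten extra GAPDH cycles means roughly a thousandfold less amplifiable template, enough to push CHOP out of range. With a 260/230 of 0.6, my first suspect is guanidine or phenol carryover inhibiting the enzymes. Next is too little RNA, since dilute samples also give poor ratios and phenol inflates the apparent concentration. Degradation or a bad RT reagent comes after that.

To separate these, run GAPDH on neat and 1:10 cDNA alongside an old cDNA that worked. Dilution should add about 3.3 cycles, so a smaller shift or an earlier Ct means PCR inhibition. A normal shift doesn't exclude RT inhibition, so also reverse transcribe a good RNA alone and mixed with the suspect sample. If only the mixture fails, you have an inhibitor, and if both fail, replace the RT reagents. Check quantity by Qubit and integrity on a gel or TapeStation.

If the RNA is present and intact, it is probably salvageable. Use a cleanup column with an extra wash and a dry spin, or precipitate with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and glycogen, then wash twice in 75% ethanol. Try the untreated and tunicamycin-treated wild type first, using about 500 ng per RT. If the RNA is degraded or nearly absent, repeat the experiment.

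Interpret the mutants only once GAPDH is back near 18 and the positive control responds. If GAPDH recovers but CHOP stays flat, check Xbp1 splicing. Splicing without CHOP points to the CHOP primers, which must match mouse Ddit3, while neither response calls for fresh tunicamycin at about 2 µg/ml for four to six hours.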